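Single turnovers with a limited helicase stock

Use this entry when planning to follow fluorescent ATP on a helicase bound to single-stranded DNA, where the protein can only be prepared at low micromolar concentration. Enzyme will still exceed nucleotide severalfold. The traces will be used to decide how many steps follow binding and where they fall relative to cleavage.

The low enzyme concentration matters here, because exceeding the nucleotide does not ensure that product stays bound. Its departure might cancel a fluorescence rise, although a label can also simply miss a change.

1. Verify hydrolysis, because an inactive preparation can lack a phase too.
2. Determine the labeled diphosphate's affinity for helicase-DNA, since this governs retention. With diphosphate in large excess, fit kobs = kon[diphosphate] + koff. Cross-check koff with an unlabeled ADP chase and calculate Kd = koff/kon.
3. Estimate retention as [E]/([E] + Kd), allowing for dilution on mixing. About two-thirds serves for RecD2, but no threshold is known.
4. If much product would leave or no slow phase appears, try another hydrolyzable analog whose diphosphate stays bound. One analog's trace cannot exclude a step.
5. Check that any slow rate is independent of enzyme concentration, to distinguish it from binding. For mant, exclude isomer effects with 3′-mant-2′-deoxyATP.
6. Measure cleavage by quench-flow and phosphate release by biosensor for comparison. Matching rates leave the order undecided.
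7. Run identically labeled ATPγS and confirm negligible hydrolysis. Enter the step before cleavage only if its phase remains.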